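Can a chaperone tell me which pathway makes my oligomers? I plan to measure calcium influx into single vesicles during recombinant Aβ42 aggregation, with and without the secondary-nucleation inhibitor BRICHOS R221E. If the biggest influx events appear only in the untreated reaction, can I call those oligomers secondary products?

No. In this system, BRICHOS R221E suppresses the most strongly permeabilising oligomers even once they exist, so a missing signal does not establish that they never formed.

Split an untreated sample halfway through aggregation. Briefly incubate one portion with one molar equivalent of BRICHOS and the other with buffer. Count big and small events separately, including a BRICHOS-only blank. Expect fewer big events, which means you need kinetic fits allowing primary nucleation, a seeded versus unseeded comparison, and an unrelated inhibitor such as M1. Until all three agree, report only lost activity.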